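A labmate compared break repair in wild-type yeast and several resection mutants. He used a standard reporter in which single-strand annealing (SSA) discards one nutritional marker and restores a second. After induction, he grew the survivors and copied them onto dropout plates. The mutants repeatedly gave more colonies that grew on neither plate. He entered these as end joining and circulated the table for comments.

Most people would begin by translating growth patterns into pathways, as he did. Yet a correctly restored marker does not guarantee growth on a replica, so even the whole double-negative class could be SSA. He should relabel it unassigned, recover 10–20 or more per strain from the nonselective plates, and sequence their junctions. If f is the fraction with the annealed product, SSA among survivors is (plate-scored SSA + f × double negatives) / all colonies, corrected for uninduced background. To detect delayed repair, he should track both product and cutting by qPCR.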